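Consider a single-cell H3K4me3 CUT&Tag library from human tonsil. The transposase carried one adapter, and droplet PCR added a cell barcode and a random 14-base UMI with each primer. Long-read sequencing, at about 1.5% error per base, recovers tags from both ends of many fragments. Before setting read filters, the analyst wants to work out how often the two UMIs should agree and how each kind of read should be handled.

Expect agreement in most dual-tag reads, keep those reads, and use their two copies to correct errors. The reason follows from how a strand gets its tags.

If each end drew its own primer, UMIs of length L would agree with probability 4^(−L), here about one in 270 million. With one adapter, however, the ends of a strand are complementary. They can pair transiently, positioning an untagged 3′ end to copy the 5′ barcode and UMI without duplicating the insert. If a fraction f of dual-tag molecules forms this way and the rest use a second primer, then

P(same UMI) = f + (1−f)4^(−L) ≈ f.

A reasonable first guess for f is 0.8, even after the usual droplet cycling. The hairpin is inferred from read structure and the value comes from one platform, so estimate f from the library itself.

Exact agreement in a read also needs essentially all 2L bases to be called correctly. At error rate e, that probability is (1−e)^(2L), here 0.985^28, or about 65%. The procedure follows.

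1. The tags face opposite ways, so extract both and reverse-complement one. Both come from one droplet, so reconcile the cell barcodes and set aside irreconcilable pairs as possible chimeras.
2. Two origins imply two peaks, so tabulate UMI edit distances. Copies cluster at and near zero, while independent pairs form a broad, distant peak.
3. Shuffling UMIs within cells imitates independence, so choose a cutoff between the peaks that admits few shuffled pairs.
4. Matched, unmatched and single-tag reads all contain real inserts, so retain all three. Correct UMIs mutually only in the first class.
5. Later priming can introduce new UMIs, so deduplicate by cell and insertion coordinates, and count UMIs among duplicates before relying on them.
6. Test the predictions. Matches should greatly exceed the shuffled rate, have diverse UMIs and align once, while unmatched distances should resemble shuffled ones. An insert followed by its reverse complement is a different, artifactual product. If few reads match, recheck extraction and orientation.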